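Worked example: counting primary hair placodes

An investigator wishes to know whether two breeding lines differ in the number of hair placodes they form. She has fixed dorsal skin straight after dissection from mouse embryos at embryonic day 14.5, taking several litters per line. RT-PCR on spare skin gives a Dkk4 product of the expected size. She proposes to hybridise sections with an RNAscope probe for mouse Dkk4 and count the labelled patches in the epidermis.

The proposal is sound. DKK4 fails as a placode stain in uncultured human fetal skin, where signal can remain at background despite a positive RT-PCR. Work on that tissue needs an independent placode marker and stimulated explants to prove the probe. These specimens are mouse embryos, whose placodes express Dkk4 abundantly, and they were collected when primary placodes are present. The ordinary procedure applies.

1. Confirm the developmental stage of each embryo from its external features. Placodes emerge quickly, so a small difference in stage can resemble a difference between lines.
2. Cut sections of equal thickness and orientation from the same region of the back. Space the sampled sections far enough apart to avoid meeting one placode twice.
3. Hybridise with the mouse Dkk4 probe according to the supplier's protocol, placing both lines in every run. Include the usual housekeeping probe for RNA quality and a negative control probe for background.
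4. Counterstain and image all slides with the same settings. Expect dense groups of dots in placodes, with much less signal in the epidermis between them.
5. Set a rule for calling a positive patch, conceal the line identities, and count patches per millimetre of epidermis. Record patch width too, since larger placodes are more likely to be crossed by a section.
6. Average the sections from each embryo and compare the lines, allowing for embryos that share a litter.

If a slide is blank, inspect its housekeeping control and review fixation, pretreatment and staging. Strong staining is the normal result in this material, so its absence deserves routine troubleshooting. There is no need to culture skin with WNT proteins to create a positive control, because normal mouse placodes already supply one. With satisfactory controls, the investigator can read the Dkk4 patches as placodes and complete her comparison.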